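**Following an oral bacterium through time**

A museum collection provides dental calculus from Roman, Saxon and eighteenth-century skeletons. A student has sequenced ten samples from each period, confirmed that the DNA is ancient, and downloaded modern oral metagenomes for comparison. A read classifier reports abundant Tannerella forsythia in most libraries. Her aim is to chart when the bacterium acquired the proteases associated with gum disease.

The work begins with species identification, because classifiers and mappers assign unlisted organisms to their nearest listed relative. Archaeological calculus commonly carries *Candidatus* Tannerella abscondita, a sister of *T. forsythia* without prtH or forsylisin. If it is commoner in the older samples, direct mapping produces an apparent acquisition of virulence.

1. Build and bin a de novo assembly for every sample. Require at least 50% completeness and less than 10% contamination, preferably 90% and 5%.
2. Include cultured and metagenome-derived genomes of all ages from the entire genus.
3. Define species at 95% average nucleotide identity and check them against marker phylogenies. Consider merging clusters at 93–95% if the tree does not separate them.
4. Select a reference for each species.
5. Annotate with one pipeline, construct a pangenome, and tabulate gene frequencies by period within species.

Each absence also needs support from read mapping, since repetitive genes assemble poorly. Genes near 35% GC can vanish from ancient data under either approach. Finally, a species that lacks known virulence genes is not necessarily harmless.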